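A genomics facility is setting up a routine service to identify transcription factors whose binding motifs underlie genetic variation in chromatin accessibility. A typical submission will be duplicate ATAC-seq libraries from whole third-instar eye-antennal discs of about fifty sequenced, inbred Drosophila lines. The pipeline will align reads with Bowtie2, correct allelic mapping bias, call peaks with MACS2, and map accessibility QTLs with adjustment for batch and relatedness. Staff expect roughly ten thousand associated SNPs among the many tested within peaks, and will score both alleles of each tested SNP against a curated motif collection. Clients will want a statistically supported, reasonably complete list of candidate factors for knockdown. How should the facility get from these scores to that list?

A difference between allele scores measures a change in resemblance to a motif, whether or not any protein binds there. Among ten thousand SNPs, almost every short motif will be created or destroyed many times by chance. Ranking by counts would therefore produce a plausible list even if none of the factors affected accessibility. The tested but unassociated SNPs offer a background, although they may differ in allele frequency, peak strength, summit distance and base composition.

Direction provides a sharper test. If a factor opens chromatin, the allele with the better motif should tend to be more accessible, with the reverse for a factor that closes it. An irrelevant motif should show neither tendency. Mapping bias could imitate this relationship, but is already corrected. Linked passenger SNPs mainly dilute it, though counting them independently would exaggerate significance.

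Completeness raises another question: in which peaks could each factor act? The disc mixes antennal cells, eye progenitors and differentiating photoreceptors. A factor confined to one population affects few peaks, while its motif matches elsewhere do nothing. Pooling all peaks therefore risks burying it and returning only broadly active factors, however well the controls are matched.

The facility should define each cell type's accessible regions from single-cell ATAC data for this tissue and stage, which need not come from these lines. Within each set, it should compare motif disruption between associated SNPs, counting linked ones once, and matched unassociated SNPs from that same set, so that ordinary motif content cannot pass as enrichment. It should also run the pooled test, correct across all motifs and sets, and report motif families with their direction and locally expressed members.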